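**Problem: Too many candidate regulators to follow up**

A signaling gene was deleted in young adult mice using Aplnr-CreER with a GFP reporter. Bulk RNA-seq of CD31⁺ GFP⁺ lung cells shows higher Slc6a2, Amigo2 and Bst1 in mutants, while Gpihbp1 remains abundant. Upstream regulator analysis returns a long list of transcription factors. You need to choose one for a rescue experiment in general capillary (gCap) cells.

All three rising genes are venous, and this driver labels some veins and arteries. Although these account for only a few percent of labeled cells in normal tissue, their expansion could produce your list. Gpihbp1 offers no reassurance because labeled venules share it.

**Remedy:** Treat the sort as gCap-enriched, with unknown purity, and postpone the rescue. Locate the rising transcripts in mutant and control sections. Pilot a CD157⁻ Kit-high gate in both genotypes, validating it by depletion of Slc6a2, Amigo2 and Gja5. Rank regulators using only changes confirmed in gCap cells.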